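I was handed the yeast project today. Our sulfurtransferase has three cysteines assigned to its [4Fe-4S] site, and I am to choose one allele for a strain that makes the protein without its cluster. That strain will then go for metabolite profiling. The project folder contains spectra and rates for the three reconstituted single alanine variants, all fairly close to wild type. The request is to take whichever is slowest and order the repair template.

The profiling only makes sense if my allele really eliminates the cluster, and ranking these rates cannot tell me that. Every sample was given abundant iron and sulfide without oxygen. A site missing one ligand could fill under those conditions and work at over half speed, yet be partly or wholly empty in yeast.

So I need spectra from before reconstitution. I will purify fresh proteins with matched air exposure and calculate (variant A410/A280)/(wild-type A410/A280), then repeat the calculation after reconstituting and desalting them together. If the gap closes, the folder was hiding a binding defect.

I also need the three pairwise doubles and the triple. I will look for stepwise loss of activity, using equal protein and linear assay conditions. The triple is my leading candidate, provided it folds and shows only background iron, sulfide and activity after reconstitution.

There is little precedent to predict how our protein will behave, and none of this establishes what happens in cells. I will hold the order for now, then check protein abundance and function in the finished strain.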